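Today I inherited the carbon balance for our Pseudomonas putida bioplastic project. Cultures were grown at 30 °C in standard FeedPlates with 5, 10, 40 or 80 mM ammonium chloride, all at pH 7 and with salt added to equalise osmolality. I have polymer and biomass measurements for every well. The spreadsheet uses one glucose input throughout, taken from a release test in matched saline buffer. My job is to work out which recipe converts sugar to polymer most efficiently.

What catches my eye is that the ammonium series straddles 20 mM. With this silicone, measurable glucose delivery declines as ammonium rises to about that level, then holds at around half the ammonium-free rate. So the spreadsheet probably doubles the input for the top two recipes and overstates the others by less. That alone could make low nitrogen look efficient.

I will incubate all four media without bacteria, sacrifice three wells of each per sampling time, and correct the glucose amounts for evaporation by weight. Each recipe gets its own line, glucose mass = slope × hours + initial burst, fitted below saturation at roughly 13 mg. Those lines replace the single input, and I will subtract leftover glucose before calculating yields.

There is a complication, because growing cells consume ammonium and the leaner wells may feed faster as they do. I will measure residual ammonium and add an ammonium-free calibration to bracket those yields. I cannot assign the missing carbon with confidence either. It may form products with ammonia, but their identity and usability remain unknown.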